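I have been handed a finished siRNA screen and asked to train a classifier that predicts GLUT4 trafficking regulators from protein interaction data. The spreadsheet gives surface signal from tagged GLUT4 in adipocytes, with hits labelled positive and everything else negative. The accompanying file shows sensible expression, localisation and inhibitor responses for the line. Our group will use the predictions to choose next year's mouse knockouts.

My classifier will inherit whatever is wrong with these labels, and the negatives worry me most. Tagged GLUT4 can behave normally in every test on file while barely registering knockdowns that disturb the native protein. I could be teaching the model that real regulators are irrelevant, and cross-validation against the same labels would never tell me.

Before training, I need about ten known regulators depleted to a similar extent in the screening line and its parent. I will request surface tag in the former, native surface GLUT4 in the latter and endogenous transferrin receptor in both. After dividing each signal by its non-targeting control, I will regress screening-line values on parental values for each cargo and insulin dose.

If GLUT4 gives a slope near one within replicate noise, I can proceed. If it is flat while the receptor tracks well, my negatives become unknowns, and no rescaling will recover them. Two flat slopes would suggest transfection trouble or noise.

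I know of this failure in only one construct, so I will not assume it. Still, any negative influencing a mouse decision gets retested in parental cells.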